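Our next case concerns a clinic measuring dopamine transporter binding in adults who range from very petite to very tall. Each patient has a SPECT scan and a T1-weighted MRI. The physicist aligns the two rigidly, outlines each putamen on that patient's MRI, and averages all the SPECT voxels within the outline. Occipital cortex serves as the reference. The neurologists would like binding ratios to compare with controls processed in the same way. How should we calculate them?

The outline follows each patient's own putamen at its true size. Rigid alignment only rotates and shifts, and every voxel in the structure enters the mean.

Why does that matter? Recall what happens when we fit scans affinely to a template and average a set number of the hottest voxels. The striatum grows only as about the 0.4 power of intracranial volume, so a small head, once stretched, carries too large a striatum. The set number covers just the bright center, and binding looks too high. In that pipeline, we multiply the count by the native-to-template determinant raised to 0.6.

Here, nothing has been stretched, and we sample the whole putamen in petite and tall patients alike. There is no count to adjust, so we proceed in the ordinary way. Check the alignment, divide each putamen's mean by the occipital mean, and subtract one. Then compare the lower side with the limits from those controls, allowing for age as you normally would.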